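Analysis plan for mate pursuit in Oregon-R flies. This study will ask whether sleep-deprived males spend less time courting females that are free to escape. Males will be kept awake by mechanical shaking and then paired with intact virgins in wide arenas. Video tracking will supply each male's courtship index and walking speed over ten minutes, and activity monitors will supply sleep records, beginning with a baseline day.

The schedule will be selected before the main comparison, because an overnight test alone could miss an effect. Canton-S males courting decapitated females in small chambers are little affected by ZT12-ZT0 shaking, court less after ZT16-ZT4, and are severely impaired after 16 hours. Our strain, females and arenas differ, so a first stage will compare undisturbed, ZT12-ZT0 and ZT8-ZT0 males, all assayed about 30 minutes after lights-on. Shaking will total 15 seconds per minute.

The main stage will use fresh males in three simultaneously tested groups: the selected schedule, no shaking, and 30 seconds per minute over only the last half of the selected window. That last group matches total shaking and end time. We will estimate the deprived group's courtship difference from each control, with confidence intervals, and report walking speed alongside it.

ZT12-ZT0 will be selected if it reduces courtship in the first stage, and ZT8-ZT0 if it alone does. Should neither reduce it, we will check sleep loss and rebound against matching baseline hours. If both are present, we will report no detectable deficit under these conditions, and otherwise we will correct the deprivation and repeat.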